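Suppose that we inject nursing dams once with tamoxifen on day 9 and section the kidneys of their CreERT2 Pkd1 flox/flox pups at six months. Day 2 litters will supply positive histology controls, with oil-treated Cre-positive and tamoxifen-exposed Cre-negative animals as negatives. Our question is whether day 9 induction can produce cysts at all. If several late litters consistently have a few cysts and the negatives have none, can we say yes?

Leaky Cre is the natural worry, but cyst-free oil controls would dispose of it.

Your design does resemble a risky one, in which an intervention is given at different ages and presumed equally effective. Measured kidney Pkd1 deletion through milk dwindles, for reasons not understood, from around 30% at day 2 to around 1% at day 9. That misleads when someone credits a mild or absent phenotype to developmental stage, although fewer cells may have lost the gene.

Your late pups may well have little deletion. But you are asking only whether any cysts can result, and supposing that they do. Inefficient induction could hide that ability, but could not create cysts that the controls lack. Knowing the percentage would leave your answer unchanged. Score the sections as planned and, given that outcome, report that day 9 induction can produce kidney cysts.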